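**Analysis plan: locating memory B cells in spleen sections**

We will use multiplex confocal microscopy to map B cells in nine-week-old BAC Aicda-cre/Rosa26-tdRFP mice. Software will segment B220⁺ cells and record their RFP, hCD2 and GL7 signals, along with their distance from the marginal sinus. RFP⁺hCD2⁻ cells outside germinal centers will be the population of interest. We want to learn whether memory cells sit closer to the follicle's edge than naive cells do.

**Rationale.** An image records the label without showing when it was acquired. With this driver and Rosa26-LacZ, young unimmunized mice have similar labeling in splenic T2 and mature B cells. Rosa26-tdRFP also yields many labeled hCD2⁻ cells, so a map based on RFP alone could partly describe naive cells.

**Preliminary measurement.** Results depend on the laboratory and the reporter. We will therefore analyze about three unimmunized nine-week-olds from our cross by flow cytometry, with a Cre-negative littermate defining background. We will measure RFP in CD93⁺ T2 cells, mature hCD2⁻ non-germinal-center cells and germinal center cells.

**Classification.** The original definition will stand if T2 labeling is close to zero and germinal center labeling is strong. If T2 labeling is substantial, RFP will only nominate candidates. Our initial rule will then require IgG or IgA, or else CD73, CD80 or PD-L2 on IgM⁺ cells without a marginal zone phenotype. Since that rule's accuracy is unproven, we will call these cells memory-phenotype cells. We will use them for the primary distance analysis, even if some true memory cells are excluded.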